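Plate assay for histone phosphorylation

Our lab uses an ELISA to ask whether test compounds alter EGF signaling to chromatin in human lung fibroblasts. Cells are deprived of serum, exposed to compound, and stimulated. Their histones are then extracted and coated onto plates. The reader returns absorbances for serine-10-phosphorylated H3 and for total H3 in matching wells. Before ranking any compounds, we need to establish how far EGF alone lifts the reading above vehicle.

Color develops only where the primary antibody binds, and many H3S10ph antibodies cannot bind beside a dimethylated lysine 9. In starved human fibroblasts, those are the tails on which EGF produces its detectable increase. A standard assay may thus show no response for a compound to inhibit.

1. **Use anti-H3K9me2S10ph for the primary readout.** Give every extract additional wells for conventional H3S10ph and total H3, so that either phosphorylated form can be followed. H3K9me2 loss is no substitute, because its large pool barely changes.
2. **Qualify the antibodies with peptides.** Apply 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph tails to nitrocellulose, plus phosphorylated K9me3 and acetylated variants when stocked. The dual-mark antibody must detect its target exclusively. Confirm this in coated wells too. An ordinary positive control cannot show which forms an antibody misses.
3. **Withdraw serum for about 24 hours and compare cell cycle profiles.** Unequal numbers of mitotic cells would distort the dual-mark reading.
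4. **Begin with 750 pM EGF for 30 minutes.** The signal fades afterward, so check the timing for any new line.
5. **Block with BSA and titrate extract for each antibody.** The scarce dual mark and abundant total H3 need separate linear ranges.
6. **Calculate each mark independently.** Subtract blanks, divide by total H3, and divide again by the average vehicle ratio. Absorbances from different antibodies share no common scale. Choose the number of independent cultures from the scatter on a pilot plate.
7. **Confirm the pathway.** Two hours of pretreatment with 5 µM SB747651A, an MSK inhibitor, should block induction. So should depletion of MSK2, but not MSK1. Send ambiguous samples for mass spectrometry, which distinguishes modification combinations.
8. **Check both readouts in our cells before screening.** Other groups have had mixed results, and the direct evidence is limited. Even two flat readouts leave room for changes at single promoters, which bulk extracts can conceal.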